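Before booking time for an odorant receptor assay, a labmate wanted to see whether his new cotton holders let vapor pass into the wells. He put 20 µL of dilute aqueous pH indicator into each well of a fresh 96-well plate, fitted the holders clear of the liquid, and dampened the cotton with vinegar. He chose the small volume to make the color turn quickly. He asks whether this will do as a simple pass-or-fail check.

Yes, the small volume suits this check. Shallow liquid becomes a problem when the signal comes from living cells with a GloSensor reporter, whose response weakens as medium is removed despite the shorter path for vapor. His wells contain only dye solution, with no cells to stress and no reporter substrate to lose. Less solution needs less absorbed acid to change color, so his reasoning holds. He can keep 20 µL and score each well against one under water-dampened cotton, making sure that nothing has dripped.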